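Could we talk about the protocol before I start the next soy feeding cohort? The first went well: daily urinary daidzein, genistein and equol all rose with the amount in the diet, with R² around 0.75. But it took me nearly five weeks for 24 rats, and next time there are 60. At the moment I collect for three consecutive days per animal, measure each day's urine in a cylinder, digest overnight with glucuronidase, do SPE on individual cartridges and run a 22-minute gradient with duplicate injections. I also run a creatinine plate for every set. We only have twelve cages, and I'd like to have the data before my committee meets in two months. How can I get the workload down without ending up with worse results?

Your biggest saving is probably one 24-hour collection per rat, since excretion should be fairly steady on a constant diet. Check first by refitting your existing data using each day alone. If the slope and R² hold, particularly for equol, 60 rats need just five rounds, or about two weeks with acclimation and washing. If not, collect for two days. Balance diet groups across rounds and stagger the starts to match time on diet.

Drop the creatinine plates, because complete collections already give daily excretion, and weigh urine in tared tubes. Inject once, with labeled internal standards and a pooled QC every ten samples. That takes you from 360 sample injections to 60, or 22 hours on your current gradient, so shortening it isn't worth the revalidation. Keep the overnight digestion too, as it costs little working time.

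For cleanup, move to a 96-well SPE plate with the same sorbent. If you have sensitivity to spare, simply adding solvent, spinning and diluting the digest is quicker still. Compare either with your old method on about a dozen stored urines spanning the range, looking for agreement within 15%. Failing that, 60 cartridges is still fewer than last time.

Allow a week for those checks during the diet run-in, two for collection and two for analysis, leaving about three for extra feeding time or reruns.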